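Tiny clusters of hair cells along a zebrafish larva's flank grow back after a day of antibiotic damage. Yet a tag for newly copied DNA, offered afterwards, may reveal no extra division, probably because the copying has already happened.

Mouse geneticists can also arrive too late. Delete a gene that sperm precursors need, and the affected cells soon die, leaving a tissue in which the deletion seems barely to have worked. Both measurements depend on evidence that is available only briefly.

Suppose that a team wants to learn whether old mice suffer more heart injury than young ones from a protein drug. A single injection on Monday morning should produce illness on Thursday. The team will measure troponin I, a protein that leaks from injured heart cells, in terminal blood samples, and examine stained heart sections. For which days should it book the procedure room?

Booking Thursday alone would leave three days in which a signal could appear and disappear. Leakage may stop, like the DNA copying, and leaked troponin is removed, like the dying precursors. A real age difference could vanish.

Troponin can indeed be high in outwardly healthy mice and normal in sick ones with lasting heart damage, probably because the leak subsides. Ordinary microscopy may miss that damage too. The team should book Tuesday and Wednesday mornings, at 24 and 48 hours, and ideally Monday afternoon, at 6–8. Since laboratories disagree on whether troponin falls after 36 hours or remains high at 48, it should check both ages at each time against matched vehicle controls.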